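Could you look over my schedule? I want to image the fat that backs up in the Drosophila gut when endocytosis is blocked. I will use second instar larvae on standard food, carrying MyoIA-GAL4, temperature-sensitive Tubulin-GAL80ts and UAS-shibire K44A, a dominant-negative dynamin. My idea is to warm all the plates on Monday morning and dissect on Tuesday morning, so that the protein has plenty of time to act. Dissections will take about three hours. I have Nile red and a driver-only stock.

Move the dissection to Monday, about 6 hours after the shift. In second instars expressing this mutant in the absorptive cells, droplets increase by 3 hours, fill most of the posterior midgut by 6, and are almost gone by 24. On Tuesday you would be imaging guts that had already emptied, for reasons that remain unexplained.

Confirm the window with a small run first.

1. Rear the experimental and driver-only larvae at 18°C, where GAL80ts keeps expression off. Select second instars from both.
2. Transfer them to prewarmed food at about 29°C. Treat these temperatures as starting conditions, and handle both genotypes identically so that you can recognize an effect of warming alone.
3. Include a dye in the food. If the larvae stop eating, you cannot put subsequent changes down to lipid transport alone.
4. Stain guts of both genotypes with Nile red at 0, 6 and 24 hours. Image the posterior midgut with fixed microscope settings.
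5. Choose the harvest from the pattern. If only the K44A guts fill and then clear, keep 6 hours. If they remain loaded above controls, you can collect later. If controls follow the same course, look into temperature, food and larval stage. If nothing builds up, add 3 and 12 hours and check that the transgene is expressed.

For the main run, stagger the shifts to match your dissection pace. Warming every plate together would leave your last larvae induced three hours longer than your first. Stain siblings from each batch at harvest to confirm loading.

At 6 hours, expect guts resembling those of lipoprotein-deficient larvae, though this is not necessarily the maximum. If you need a figure for triglyceride, assay it directly. Book the main dissections for 6 hours after each shift, and move them only if your small run shows a better window.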